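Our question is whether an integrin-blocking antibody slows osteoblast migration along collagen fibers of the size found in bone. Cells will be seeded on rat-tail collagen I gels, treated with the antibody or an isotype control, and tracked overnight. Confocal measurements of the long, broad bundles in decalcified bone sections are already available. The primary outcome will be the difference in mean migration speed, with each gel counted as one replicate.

The comparison requires bone-sized bundles, which cold casting at 4 °C will probably undershoot. We will therefore polymerize at 37 °C for one hour in approximately 200 mg/mL of 8 kDa polyethylene glycol, corresponding to 100% fractional volume occupancy, and wash twice before seeding. Longer chains will not be substituted, because at equivalent occupancy they shorten and narrow fibers, possibly through viscosity. Uncrowded collagen is finer still. As the approach has little independent validation, batches will enter the analysis only after imaging confirms agreement with bone. Stiffness, which also rises, will be reported.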